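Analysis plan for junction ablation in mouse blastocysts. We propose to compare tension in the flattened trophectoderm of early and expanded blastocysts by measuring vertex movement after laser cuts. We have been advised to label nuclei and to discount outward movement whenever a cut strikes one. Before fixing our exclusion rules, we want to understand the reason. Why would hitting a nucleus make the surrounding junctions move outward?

The cause is unsettled. In the fully elongated Drosophila amnioserosa, surrounding junctions usually move toward a cut, and the occasional outward movement goes with cutting the nucleus below. This is an observed association that does not come from deliberately comparing hits with misses. Cutting the nucleus may itself drive the movement. Alternatively, junctions lying over a bulging nucleus might really be stretched. Under either explanation, a cut that damages both structures is not a clean readout of the junction.

How the hits occur is clearer. Many amnioserosal nuclei extend beneath neighbouring cells, and a focused laser can damage material above and below its focal plane. The association is untested in trophectoderm, so we will treat nuclear hits as a possibility to check there.

1. We will image a nuclear marker together with the junction marker in every embryo. This is the essential step, since junction images alone cannot identify a hit.
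2. We will collect stacks at 0.3 µm steps through the junction and nearby nuclei, before and after each cut.
3. A scorer who has not seen the movement measurements will record whether each cut struck a nucleus.
4. We will measure vertex displacement between projections, initially using the fly timings of 0.8 s before and 4.8 s after cutting. The interval will be the same for both stages.
5. Uncut regions will provide an estimate of drift and background movement.
6. We will tabulate inward and outward responses by stage and nuclear status. If hits are more frequent at one stage, pooling them with other cuts could distort the comparison.

Outward movement that exceeds drift and leaves the nuclei intact is not explained by nuclear hits and will be analysed as recoil. The primary comparison of early and expanded blastocysts will use only cuts that spare the nuclei, with all hits reported in a separate table.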